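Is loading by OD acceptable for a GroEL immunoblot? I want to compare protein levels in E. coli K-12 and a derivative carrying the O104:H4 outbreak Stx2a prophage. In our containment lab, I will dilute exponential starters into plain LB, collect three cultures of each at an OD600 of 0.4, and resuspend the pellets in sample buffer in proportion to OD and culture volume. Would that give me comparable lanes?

Best answer: Yes, that will work. OD becomes a poor guide to growth for some K-12 lysogens of this phage once they enter stationary phase in LB. Their turbidity then falls, probably through prophage induction and lysis, and by 24 hours it is only about a tenth to a third of the parent's.

You are collecting at 0.4 from exponential starters. At that stage, even the lysogens that later crash are doubling as fast as their parent, and the decline has not begun. This blot needs no overnight curve or phage qPCR.

Measure each culture's OD at collection against an LB blank. Choose a fixed amount of cells, such as 0.4 OD·mL, and divide it by the measured OD to get the volume to pellet. At your target density, that is 1 mL. Resuspend every pellet in the same volume of sample buffer, heat as usual, and confirm even loading and transfer with a total-protein stain. Go ahead and load equal OD equivalents in every lane.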